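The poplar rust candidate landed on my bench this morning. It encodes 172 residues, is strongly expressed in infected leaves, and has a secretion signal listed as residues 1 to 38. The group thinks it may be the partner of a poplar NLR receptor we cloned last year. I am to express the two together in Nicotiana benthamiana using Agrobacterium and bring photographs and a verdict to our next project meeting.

The number 38 bothers me. Past about 30, I should question whether the software has counted useful protein as secretion signal. Starting at residue 39 could give nothing when starting slightly earlier would give strong necrosis. I cannot rely solely on all 172 residues either, since an attached signal peptide prevents recognition of some effectors.

I will amplify the whole coding region from cDNA, then build proteins beginning at residues 1, 21, 27, 33 and 39. The shortened ones need an added start codon before nucleotides 61, 79, 97 and 115, and all keep their own stop. I will also consult another predictor and cover its answer.

For a fair comparison, I need an identical backbone, patches with and without the NLR, and a pair known to respond. Any construct that repeatedly kills tissue only with the NLR supports a match. A blank panel calls for resistant and susceptible poplar, if we can manage it. At the meeting I should explain that these positions are educated guesses from few precedents and do not map natural cleavage.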